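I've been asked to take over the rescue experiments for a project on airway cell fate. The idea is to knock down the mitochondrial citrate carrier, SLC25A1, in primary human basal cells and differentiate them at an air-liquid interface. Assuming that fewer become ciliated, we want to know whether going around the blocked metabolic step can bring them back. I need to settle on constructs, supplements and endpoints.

Most people would reach for ACSS2 and acetate. Exported citrate feeds ACLY, ACLY makes acetyl-CoA, and ACSS2 makes the same molecule without needing the carrier. Yet in these cells, overexpressing ACSS2 and adding acetate pushes ciliated differentiation below the level of the knockdown alone. ACSS2 does increase total acetyl-CoA in basal cells, so that measurement can't be my test of success. Perhaps the two enzymes feed separate pools, or perhaps too much ACSS2 is harmful. Neither explanation is proven, and my design doesn't depend on either.

I need to replace the citrate itself. Since basal cells have hardly any SLC13A5 to carry it across the plasma membrane, I have to provide the way in as well as the supplement. This is my order of work.

1. Split each donor's cells into scramble and knockdown groups, and verify the loss of SLC25A1.
2. Transduce with SLC13A5 or empty vector, keeping the amount of virus constant.
3. Culture each group in ordinary medium and in citrate-supplemented medium.
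4. Confirm that citrate inside the cells goes up when they have both transporter and supplement.
5. Measure ciliated area and FOXJ1 mRNA after roughly three weeks at the interface. I expect partial recovery with both components and no recovery from SLC13A5 by itself.
6. In parallel, put knockdown-resistant wild-type SLC25A1 or its transport-dead R282H version into knockdown cells, with comparable protein on a blot. The wild type rescues and the mutant doesn't, which connects the phenotype to transport.

I won't extend this rescue to cells with ACLY knocked down or inhibited. Citrate enters upstream of that enzyme, so I wouldn't expect it to get past such a block.

The proposal I send round will name SLC13A5 plus citrate as the metabolic rescue, with differentiation as its endpoint.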